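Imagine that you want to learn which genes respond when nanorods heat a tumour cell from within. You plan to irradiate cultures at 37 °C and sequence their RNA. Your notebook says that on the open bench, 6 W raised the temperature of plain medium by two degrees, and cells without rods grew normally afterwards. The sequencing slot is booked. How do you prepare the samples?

Settle the power first, or you may sequence laser injury. Two degrees added to 37 gives a reassuring thermal dose, yet warm cells may bear three- to fivefold less power. So expect six watts to damage your controls. That factor comes from little evidence, which is why you measure it. Take rod-free cultures at 37 °C, begin at 0.6 W, and climb in 0.3 W steps. Compare metabolism and cell numbers a day later with equally warmed, unlit cultures. Collect your RNA at a setting below where either starts falling.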